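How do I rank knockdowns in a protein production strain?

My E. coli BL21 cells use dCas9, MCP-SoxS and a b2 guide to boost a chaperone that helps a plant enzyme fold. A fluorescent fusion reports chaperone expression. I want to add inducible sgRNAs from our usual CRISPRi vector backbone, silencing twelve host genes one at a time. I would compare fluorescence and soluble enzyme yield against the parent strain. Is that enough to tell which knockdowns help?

That comparison could label useful knockdowns as harmful. Each new sgRNA would draw on the dCas9 that keeps your chaperone elevated, and unmodified sgRNAs seem to be much better at claiming it than b2 guides. Chaperone expression could collapse regardless of which gene you silence, even with a spacer that matches nothing.

A simple binding picture gives the fraction of dCas9 holding the activator as Ka·A/(1 + Ka·A + Kr·R), with free activator A, free repressor R and respective affinities Ka and Kr. If Kr far exceeds Ka, it takes very little R to shrink that fraction.

**The main fix is to clone all twelve spacers into the b2 backbone, including its one 3′ MS2 hairpin.** Target each downstream of its gene's promoter. These guides recruit SoxS too, but at that location they still act as repressors. Leave the chaperone guide about 81 bases upstream of its transcription start.

Next, make sure MCP-SoxS is sufficient for both guides in each cell. Models suggest that increasing it lifts basal as well as activated expression. Keep guide production modest and tightly controlled, because matching does not stop dCas9 from running out.

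Before ranking anything, measure expression with both guides off, each on singly and both on, making the activator inducible if necessary. Verify each knockdown, for example by RT-qPCR. Put a thirteenth b2 guide with no genomic site through the same conditions. Turning it on should not alter chaperone activation. If it does, turn down the repressing guides and make sure they still silence enough. Weak activation with an uninduced targeting guide, but not with this control, suggests leak. Then rank yields against the control strain.

I would not count on adding dCas9, which modelling suggests is an incomplete remedy and which cells tolerate poorly in excess.

Some groups get by with unmatched backbones, and the binding explanation rests on a qualitative model. Your thirteenth strain is how you check your own system.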